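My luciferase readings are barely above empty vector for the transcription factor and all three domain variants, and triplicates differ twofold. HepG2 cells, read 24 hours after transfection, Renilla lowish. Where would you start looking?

I'd start with transfection efficiency, since low Renilla and noisy triplicates both point there.

1. Transfect GFP alongside a constitutive firefly control. If under about 20% of cells are green, plate well-dispersed HepG2 at 60 to 70% confluence or reverse transfect. Try Lipofectamine 3000 with 500 ng endotoxin-free DNA per well of a 24-well plate, using master mixes, and read at 48 hours.

2. If GFP is good but both luciferases are weak, use fresh substrates and white plates, and lyse in 100 µl with 15 minutes of shaking.

3. If the controls work, blot for your factor, titrate its plasmid and test a known responsive reporter. It may need a ligand or partner, or endogenous activity may mask it.

Optimise with wild type alone, and try HEK293T if HepG2 stays poor.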